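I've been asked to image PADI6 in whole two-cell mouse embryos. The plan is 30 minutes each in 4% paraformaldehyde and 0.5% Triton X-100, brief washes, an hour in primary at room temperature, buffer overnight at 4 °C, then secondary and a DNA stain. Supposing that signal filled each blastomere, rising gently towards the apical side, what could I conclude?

That night in buffer catches my eye, because samples can keep changing in storage if something in them remains reactive or mobile. A fatty acid epoxide kept in methanol, for instance, slowly becomes compounds that no enzyme made. With PADI6, a long wait before or during primary staining can yield a false cortical ring, probably through redistribution. Labs disagree, so with that schedule I'd check against an immediate stain.

But my pause comes after a prompt, one-hour primary, and cold buffer at that stage preserves the pattern overnight in oocytes, so it probably does in embryos too, which I can check by finishing a few the same day. I could conclude that PADI6 is spread through the cytoplasm, with an apical gradient that may well be real, since lattices are denser there. I'll keep the schedule and add the secondary next morning.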